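## Dilute plasma still hydrolyses less than dialysed plasma

When Alcalase digests citrated bovine plasma at a fixed enzyme-to-protein ratio, untreated plasma reaches a lower degree of hydrolysis (DH), measured by pH-stat titration, than dialysed plasma. The shortfall is about a third even at 5 g/L protein and about half at 20 g/L. After dialysis, DH is nearly 20% throughout that range.

A series made by dilution alone therefore misleads. DH falls at higher loadings, which resembles substrate inhibition, but that trend disappears after dialysis. DH is also similar at 5 and 10 g/L, which looks like a ceiling although dialysed plasma goes well beyond it.

Small solutes, possibly salts, may suppress hydrolysis. Alternatively, dialysis may change the proteins, for example by precipitating or inactivating plasma's own protease inhibitors. Do not assume that rapid desalting will work equally well, because low conductivity may not be what matters.

## Dialyse before preparing the loading series

Dialyse the plasma against distilled water using a cellulose membrane with a 14 kDa cutoff. Change the water until conductivity is below 1 µS/cm.

Remeasure protein afterwards, and calculate dilutions and enzyme doses from the new value.

## Where the dialysis gain holds

The effect is established for citrated bovine plasma at 5–20 g/L, with Alcalase at an enzyme-to-protein ratio of 1:25 by mass, pH 9 and 60 °C for two hours. Dialysis evens out final DH, but lower loading still gives a larger share of small peptides.

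## Checking other plasmas, proteases or doses

Under other conditions, dialyse half a batch cold and store the rest alongside it. Remeasure protein, then hydrolyse both in triplicate at your lowest and highest loadings. Measure DH with a free amino group assay, which avoids titration artefacts. Subtract each preparation's own no-enzyme blank, because dialysis removes free amino acids.

If dialysis raises DH, adopt it, although this does not identify the cause. If both preparations hydrolyse well and thorough dialysis gives no gain, simply dilute.

## Choosing dialysis or dilution alone

Use untreated plasma if your real process will, because dialysed plasma would overpredict its DH. Dilution also suffices if you need only about 10% DH at 5–10 g/L, or if your stock is already thoroughly dialysed against water. When you want more cleavage from citrated bovine plasma, dialyse first, even for a dilute reaction.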